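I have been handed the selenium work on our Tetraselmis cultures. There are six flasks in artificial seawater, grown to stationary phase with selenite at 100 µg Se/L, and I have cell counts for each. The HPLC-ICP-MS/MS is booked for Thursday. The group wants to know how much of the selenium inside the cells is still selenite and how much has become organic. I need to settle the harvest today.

Normally I would rinse with isotonic saline, but that can leave surface-bound selenite, which I would then count as intracellular. Phosphate removes more, probably by competing for binding sites, and largely spares organic selenium. So I will centrifuge, wash three times by resuspending and spinning in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate (pH 7.5), and snap-freeze. On a split culture, I will compare extracts after one, two and three washes, with and without phosphate. I want selenite per cell to level off while organic peaks hold.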